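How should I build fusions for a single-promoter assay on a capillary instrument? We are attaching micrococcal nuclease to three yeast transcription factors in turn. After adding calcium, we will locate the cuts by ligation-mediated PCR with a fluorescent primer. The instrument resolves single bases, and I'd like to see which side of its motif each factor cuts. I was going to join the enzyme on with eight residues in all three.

Whatever detects the cuts, the enzyme must first make them. Eight residues can silence a fusion, probably through inadequate reach, and may not narrow your traces. Give all three about 33 residues, with 3×FLAG inside the linker. For sidedness, attach the enzyme to whichever end lies closer to DNA. Read position and direction at strong motifs after approximately 30 seconds, and verify any late signal at poor motifs with another binding assay. Few proteins underpin this advice, so if you try eight, run the longer version of that factor too.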